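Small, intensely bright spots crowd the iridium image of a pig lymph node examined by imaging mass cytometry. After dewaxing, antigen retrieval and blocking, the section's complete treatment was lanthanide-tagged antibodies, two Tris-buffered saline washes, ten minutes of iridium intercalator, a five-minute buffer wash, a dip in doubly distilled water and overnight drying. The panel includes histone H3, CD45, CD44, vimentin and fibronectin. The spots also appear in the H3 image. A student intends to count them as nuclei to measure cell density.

**Question 1. When can counterstaining create false nuclei in an iridium image, and does that apply here?**

It can happen when silver nitrate is added after the intercalator to outline the tissue. Flakes containing silver and iridium may form, even at 10 µM silver, and contaminate both channels. The complete treatment of this section includes no silver, so that cause is absent. The chloride in the buffer is no reason for suspicion by itself, since these washes are a normal part of iridium staining. The student has no need to prepare another section.

**Question 2. How should the agreement between iridium and histone H3 be read?**

It has its ordinary meaning. The intercalator binds DNA and the antibody binds a chromatin protein, so both belong in nuclei. Lymph nodes are packed with lymphocytes, whose compact nuclei give small, bright spots. The student can document the agreement with an overlay and, after segmentation, a Pearson correlation of the two channels' mean intensities per cell. A positive value is expected and supports the nuclear reading.

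**Question 3. What steps lead from these images to cell density?**

The usual analysis applies. First, inspect CD45, CD44, vimentin and fibronectin, and keep those that stain well and jointly cover the node. Second, find each retained channel's 0.5th percentile, called low, and its 99.5th percentile, called high. Third, convert every pixel to (intensity − low)/(high − low) and clip it to the interval from zero to one. Fourth, average the converted channels into a tissue outline. Fifth, segment the cells using that outline and the iridium nuclei, looking over crowded follicles to ensure that touching nuclei have been separated. Finally, divide the number of cells by the outlined tissue area and report cells per square millimeter.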